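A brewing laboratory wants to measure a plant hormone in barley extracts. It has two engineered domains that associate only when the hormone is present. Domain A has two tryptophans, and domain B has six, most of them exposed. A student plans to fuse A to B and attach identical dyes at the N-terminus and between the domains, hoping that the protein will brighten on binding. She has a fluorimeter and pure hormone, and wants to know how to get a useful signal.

Question 1. Which domain should come first?

Domain B should, because tryptophan must touch the dye to quench it. Use one N-terminal dye, about eight flexible residues, B, about fifteen flexible residues, and A. This rule has been examined in only one domain pair, so making the reverse order is a worthwhile check.

Question 2. Would the second dye increase the response?

It could well decrease it. Although some antibody sensors benefit, dyes in this arrangement may quench each other in both the free and bound states. A darker protein is useful only if the hormone relieves the darkness, so she should begin with one label.

Question 3. How can she diagnose a weak signal?

She should measure equal sensor concentrations in buffer with solvent alone (F0), with saturating hormone (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). If Fden/F0 is near one, little is quenched, and the dye or its position should change. If it is high while (Fsat − F0)/(Fden − F0) is low, she needs better release, and adding quenchers misses the problem.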